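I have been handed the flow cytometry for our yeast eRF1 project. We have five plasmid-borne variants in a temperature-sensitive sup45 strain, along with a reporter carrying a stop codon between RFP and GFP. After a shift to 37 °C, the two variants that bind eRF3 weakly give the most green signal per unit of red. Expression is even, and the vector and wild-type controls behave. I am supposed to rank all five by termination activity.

Above all, I need to measure these variants in cells that lack the chromosomal eRF1. Heat stops that protein working, but it might still occupy eRF3. Wild type would push it aside and a weak binder would not, so my ranking could reflect ability to compete. Even expression and a vector control cannot rule that out.

My plan is as follows.

1. I will put chromosomal SUP45 under a doxycycline-repressible promoter and verify depletion on a blot that separates its product from the tagged variants. Shuffling plasmids in a deletion strain is my fallback.
2. I will use identical constructs in both hosts. If we have a partly defective variant with normal binding, it goes in too, and should score alike in each.
3. I will run the depleted cells at 37 °C as well as at their usual temperature. Otherwise, a heat-sensitive variant could recover just because I cooled it.
4. I will repeat both growth tests and cytometry, since the old reporter readings would share any bias. After subtracting background, percent read-through is 100 × (GFP/RFP with the stop codon)/(GFP/RFP with a sense codon).
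5. I will compare hosts at 37 °C. If only weak binders recover, competition is likely, and re-expressing the temperature-sensitive protein should make them worse again. Defects that survive depletion belong to the variants.

Should I skip the ones that look healthy? Where a protein forms dimers or larger assemblies with itself, resident subunits can prop up a faulty variant. I have not established whether that matters here, so all five go in.

Reports from other labs are mixed, and I cannot assume the size or direction of any bias without checking each variant. For now, my summary will say that two perform poorly in the temperature-sensitive background, possibly through competition.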